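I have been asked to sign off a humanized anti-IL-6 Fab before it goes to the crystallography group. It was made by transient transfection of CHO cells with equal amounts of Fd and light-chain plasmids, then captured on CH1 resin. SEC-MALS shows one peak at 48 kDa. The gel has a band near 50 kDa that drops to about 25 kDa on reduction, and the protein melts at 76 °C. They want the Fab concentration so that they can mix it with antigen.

Before converting absorbance to concentration, I should ask which result shows that each molecule has a light chain. None does. BiP normally holds unpaired CH1 inside the cell, but some humanized heavy chains pair with themselves and are secreted, even with light chain present. A disulfide-linked dimer of Fd (VH-CH1) would bind this resin, weigh about 50 kDa, reduce to 25 kDa chains and melt like Fab. I would not expect it to bind IL-6, so I could badly overstate the active concentration.

I need to measure pairing, and I will work in this order.

1. I will calculate the Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications, then look for each by non-reduced intact LC-MS. This is the deciding measurement, since finding both chains after reduction would leave a mixture possible.
2. I will transfect Fd alone and purify it identically. Plenty of clean dimer would mark the sequence as susceptible and give me a standard, though it would not tell me how much is in this batch.
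3. If the batch contains dimer, I will resolve the reduced chains and measure the calibrated molar Fd:light ratio, R. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1).
4. I will then remake it with more light-chain plasmid, trying a fivefold excess. Light-chain affinity capture ought to rescue the existing stock, but that is reasoning I would have to verify. Mutating interface residues in heavy-chain CDR2 or CDR3 is my last resort, because they want the structure of this sequence.
5. After any change, I will repeat the intact mass and check binding.

This behavior depends on sequence, so the batch may well be fine. For today, my entry will read, "Consistent with Fab, Fd homodimer or a mixture; pairing not yet measured."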